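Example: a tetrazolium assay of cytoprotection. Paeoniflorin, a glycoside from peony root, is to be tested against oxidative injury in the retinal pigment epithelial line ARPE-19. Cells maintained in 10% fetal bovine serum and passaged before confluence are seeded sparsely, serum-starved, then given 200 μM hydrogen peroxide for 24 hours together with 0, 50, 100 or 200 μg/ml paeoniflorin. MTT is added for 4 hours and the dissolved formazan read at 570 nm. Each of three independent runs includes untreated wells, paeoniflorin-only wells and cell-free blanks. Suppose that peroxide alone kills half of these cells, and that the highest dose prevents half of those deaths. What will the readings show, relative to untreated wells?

Let's ask what MTT needs from our material. It was developed on cultured mammalian cells, and relies on living cells making similar amounts of formazan, with nothing else supplying colour. Sparse ARPE-19 cells suit it: they are metabolically active, adherent and essentially unpigmented. Paeoniflorin is colourless and lacks the phenolic groups that let many plant compounds reduce MTT directly. Our blanks and paeoniflorin-only wells would reveal such effects anyway.

We might worry that signal won't track deaths exactly, because peroxide can slow the survivors' metabolism or arrest them while untreated cells keep dividing. Serum starvation limits that growth gap, and a day allows some metabolic recovery. It could pull both injured groups somewhat lower, particularly if serum is restored, but is unlikely to erase a rescue of a quarter of the original cells.

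We might also wonder whether sparse, undifferentiated cultures are unusually vulnerable. They generally are more peroxide-sensitive than mature monolayers, partly because each cell receives a larger share of the dose. But we have already supposed the killing and the rescue in these very cells. Differentiation bears on whether protection carries over to the eye, and cannot change what this plate reads.

So, after subtracting blanks and setting untreated wells to 100%, we expect about 50% with peroxide alone. Preventing half of those deaths adds 25 points, giving about 75% at 200 μg/ml. The lower doses should fall between those values if protection rises with dose, and paeoniflorin alone should read near 100%.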